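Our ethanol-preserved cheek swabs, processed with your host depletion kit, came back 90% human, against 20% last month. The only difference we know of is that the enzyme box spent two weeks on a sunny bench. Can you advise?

Heat damage to the enzymes is the likeliest cause, provided last month's swabs were also stored in ethanol. If the nuclease has lost activity, human cells still lyse but their DNA survives, and 90% human is about what an undepleted cheek swab gives. Replace the box and store the new one at its labelled temperature.

To confirm, split a pooled spare sample between old enzymes, fresh enzymes and no depletion, then run human and 16S qPCR. If only the fresh enzymes reduce human DNA, you have your answer. For a quicker check, incubate purified DNA with the old nuclease in its reaction buffer and look for undigested DNA on a gel.

If fresh enzymes also fail, look at the ethanol. Carryover can inhibit digestion, while longer storage can fix human cells and make bacteria leaky. Pellet the sample, remove all the ethanol and wash in PBS before depletion. Include a fresh, unpreserved swab, and if only that works, switch to fresh swabs or ones frozen with glycerol.

Already extracted DNA cannot go back through differential lysis, which needs intact bacteria. Use backup swabs, or sequence the existing libraries about eight times deeper to match last month's microbial read count. Flag this batch in the analysis, since depletion itself shifts profiles, and check future batches by qPCR before making libraries.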